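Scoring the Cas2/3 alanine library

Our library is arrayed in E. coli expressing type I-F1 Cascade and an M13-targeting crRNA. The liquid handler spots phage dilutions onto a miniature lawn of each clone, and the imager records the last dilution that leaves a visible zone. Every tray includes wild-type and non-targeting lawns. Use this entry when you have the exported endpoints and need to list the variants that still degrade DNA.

1. Add a lawn with targeting Cascade but no Cas2/3, because Cascade can block M13 unaided. If it matches wild type, the endpoints cannot identify active variants.
2. In that event, transform clones separately with multicopy target and non-target plasmids, under induction and full selection. Efficient plasmid interference does need Cas2/3.
3. Divide non-target by target colonies per microgram, using three independent repeats to measure scatter.
4. Compare each variant with wild type and Cascade alone. Credit only a clear excess over Cascade alone, since it partly inhibits transformation too.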